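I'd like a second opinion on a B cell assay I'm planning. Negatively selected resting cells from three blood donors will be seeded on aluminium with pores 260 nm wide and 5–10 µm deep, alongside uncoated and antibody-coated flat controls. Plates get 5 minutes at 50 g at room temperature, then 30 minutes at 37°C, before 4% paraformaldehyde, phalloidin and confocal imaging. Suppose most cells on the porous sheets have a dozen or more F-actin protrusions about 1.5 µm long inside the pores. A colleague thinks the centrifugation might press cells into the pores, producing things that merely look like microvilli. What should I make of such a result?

A lymphocyte resists being pushed into a narrow opening because its membrane and actin cortex are under tension, and the pressure needed rises as the opening shrinks. It is approximately twice the tension divided by the pore radius. With a rough tension of 30 piconewtons per micrometre and a radius of 0.13 µm, that comes to several hundred pascals.

Your spin supplies far less. A resting B cell has a volume of roughly 200 femtolitres and is only about 0.06 g/ml denser than the medium, so at 50 g it presses down with around 6 piconewtons. Spread over a contact area of a few to ten square micrometres, that is roughly 1 pascal, hundreds of times too little. Even if the tension were tenfold lower than I have assumed, the gap would remain wide. The spin simply brings the cells to the surface at about the same time.

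The timing points the same way. The cells spend 30 minutes at 37°C without centrifugal load before fixation, which is ample for a passive deformation to relax and for cortical actin to turn over many times. Fingers that are 1.5 µm long and rich in F-actin at that point are being maintained by the cell.

I would therefore read the result as showing that resting B cells actively extend microvillus-like protrusions into nanopores, and I would keep the spin as planned. The pores are several times deeper than the protrusions are long, so the length is not set by reaching the bottom. Your flat controls will show how this compares with actin organisation on an inert surface and during antibody-driven spreading.

Use z-stacks to measure protrusion number and length from the sheet surface, bearing in mind that their width is near the confocal resolution limit. Summarise each donor separately, treating the three donors as your biological replicates.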